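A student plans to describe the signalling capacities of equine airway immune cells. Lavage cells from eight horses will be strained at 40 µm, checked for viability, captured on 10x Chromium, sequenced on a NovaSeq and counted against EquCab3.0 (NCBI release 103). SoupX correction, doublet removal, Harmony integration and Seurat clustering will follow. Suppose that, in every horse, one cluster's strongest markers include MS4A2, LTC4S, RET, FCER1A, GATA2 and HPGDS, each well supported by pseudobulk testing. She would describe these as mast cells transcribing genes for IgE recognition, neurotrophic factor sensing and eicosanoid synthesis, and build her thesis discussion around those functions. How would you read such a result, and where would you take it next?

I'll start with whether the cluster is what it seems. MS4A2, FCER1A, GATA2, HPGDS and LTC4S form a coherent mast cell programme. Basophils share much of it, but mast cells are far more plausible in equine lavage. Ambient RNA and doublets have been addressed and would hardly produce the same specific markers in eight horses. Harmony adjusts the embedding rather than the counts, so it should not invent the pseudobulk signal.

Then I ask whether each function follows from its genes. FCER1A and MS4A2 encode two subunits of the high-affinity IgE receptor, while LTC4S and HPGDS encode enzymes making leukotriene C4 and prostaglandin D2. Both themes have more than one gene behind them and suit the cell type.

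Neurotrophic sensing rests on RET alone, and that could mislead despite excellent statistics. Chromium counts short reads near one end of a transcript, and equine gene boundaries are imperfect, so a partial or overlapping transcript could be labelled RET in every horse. Could the name of the locus itself be wrong? Horse symbols are mostly assigned automatically, and reads would map cleanly to a misnamed gene, so good alignments would not reassure me. I would expect tryptase near the top of a mast cell list, yet it goes unmentioned while an unexpected receptor kinase appears. That proves nothing, but it makes me suspect tryptase counts sitting under the wrong symbol.

I would report mast cells transcribing genes for IgE recognition and eicosanoid synthesis, and hold back neurotrophic sensing. She should first translate the feature called RET in her reference and search it against human proteins. Real RET has about 1,100 residues. If she finds a serine protease of about 275 that matches TPSAB1/TPSB2, she should label it "tryptase (annotated as RET)" and abandon the neurotrophic discussion.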